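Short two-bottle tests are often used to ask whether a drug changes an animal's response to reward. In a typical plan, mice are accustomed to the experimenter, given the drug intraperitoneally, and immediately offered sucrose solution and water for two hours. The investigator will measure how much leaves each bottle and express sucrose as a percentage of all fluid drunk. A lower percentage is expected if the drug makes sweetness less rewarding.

Preference is 100 × sucrose / (sucrose + water), so it falls whenever water intake rises on its own. An unfamiliar injection, even of saline, produces just such a rise, from almost nothing to about half a milliliter. Sucrose intake changes little, yet preference can lose nearly 20 points, imitating anhedonia or obscuring a drug's action. Stress is the likely cause. Handling and restraint practice do not prevent the rise, so the mice need experience of the injection itself, for which about two weeks should be allowed.

1. Record three or four stable sessions without injection. Measure each fluid, subtract drip measured in an empty cage, and watch for negative corrected values.
2. Inject vehicle immediately before sessions on consecutive days, up to the drug day. This schedule is workable, but has not been shown superior to others.
3. Follow water intake on injected days. Three successive sessions within the uninjected range is a rule of thumb for readiness, and injections continue if water remains high. Steady sucrose intake and normal rest days are not evidence of habituation.
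4. Take the final vehicle sessions as the baseline, and include a concurrent vehicle group when the drug is given.
5. Analyze the two volumes first. Lower preference without lower sucrose intake does not establish reduced reward, and increased water in every group calls for more habituation and a retest.

The effect is known in single-housed male C57BL/6JRj mice given 10 mL/kg just before a two-hour, dark-phase test with 10% sucrose. With other animals, housing, vehicles, volumes or test conditions, check before omitting habituation. Once drinking is stable, inject half the mice with vehicle and leave half uninjected on the same day. If water does not rise, extended habituation is probably unnecessary.

The default is to inject vehicle daily until water returns to baseline, then test drug against vehicle and report both volumes with preference.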